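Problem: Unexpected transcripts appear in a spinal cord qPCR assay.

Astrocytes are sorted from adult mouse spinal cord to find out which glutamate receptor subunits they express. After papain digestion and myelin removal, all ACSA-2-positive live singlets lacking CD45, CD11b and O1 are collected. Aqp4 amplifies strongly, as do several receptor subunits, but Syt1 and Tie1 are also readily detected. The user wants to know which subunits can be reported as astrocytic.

Likely cause: The positive gate may contain two populations. In adult brain, events with intermediate ACSA-2 staining bring along neuronal and endothelial RNA despite these exclusions. Poor neuronal survival offers no assurance, since qPCR also detects RNA in fragments that a nuclear viability dye misses. Some receptor transcripts could therefore be neuronal.

Remedy:

1. Retain the existing exclusions and split the positive events into bright and intermediate gates.
2. View each on forward versus side scatter, and adjust the dividing line until their profiles separate.
3. Sort one tube of bright events and another of bright plus intermediate events. Save some unsorted suspension.
4. Measure Aqp4, Syt1, Snap25, Tie1, Pecam1 and the subunits in all three, normalizing to stable reference genes.
5. If the bright tube is well depleted of neuronal and endothelial markers, use that gate alone from then on. Otherwise, tighten it.

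Do not assign a subunit to astrocytes if it disappears along with Syt1. Check it by in situ hybridization, because dim astrocytes may also have been lost. This advice rests on limited whole-brain evidence, so the three-tube check is necessary for spinal cord.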